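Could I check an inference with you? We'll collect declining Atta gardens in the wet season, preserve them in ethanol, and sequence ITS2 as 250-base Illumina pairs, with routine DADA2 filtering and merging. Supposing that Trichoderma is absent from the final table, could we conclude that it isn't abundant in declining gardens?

You'd be judging everything you collected from the portion that processing retains. If retention differs by species, an absence can be manufactured. Parasite surveys of deer hides can miss a worm simply because its nodules stay on the carcass at skinning.

Your equivalent of skinning is rejection of poor reads. Trichoderma quality can crash halfway along the forward read, so you could dismiss the garden's commonest fungus.

Those pairs fail filtering or merging unless you trim them first. Run your primer-free reads through paired-end Trimmomatic with SLIDINGWINDOW:5:20, which cuts where five bases first average below quality 20. Then repeat DADA2 with truncLen=0 and minLen=50. I'd trust a negative only if it persists after trimming, with good read retention and Trichoderma recovered from a mock community.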